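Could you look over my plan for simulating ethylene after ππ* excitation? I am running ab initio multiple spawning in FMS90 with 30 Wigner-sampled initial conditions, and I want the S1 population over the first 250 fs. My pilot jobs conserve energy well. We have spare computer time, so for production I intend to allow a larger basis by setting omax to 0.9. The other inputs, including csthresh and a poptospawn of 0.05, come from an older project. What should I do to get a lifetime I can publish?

Change omax to 0.5 before you submit. Raising it sounds like a way to admit more basis functions, but FMS90 uses that number twice. At the spawning point, it requires |S(parent, child)| > omax, where S is the overlap. It then propagates the child back to the time spawning mode began and requires |S(child, existing)| < omax for the functions already present.

At 0.9 you relax the second condition while making the first very hard to meet. Useful ground-state children can be discarded, leaving ethylene excited for too long. Near 0.1, the second condition can do the same damage. Your energy conservation, and the norm too, can look excellent either way.

I would proceed in this order.

1. Choose a production omax between 0.4 and 0.6, and publish the lifetime from that setting. Keep any slower decay at extreme values out of your error bar, since it is probably an artifact.
2. Repeat a subset at 0.4, 0.5 and 0.6 with identical starting positions and momenta. If the populations disagree, count the accepted spawns and find which condition rejected the rest. If you can edit the source, vary the two conditions independently.
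3. Replace the inherited csthresh. Run a few pilots with a low threshold, plot the nonadiabatic coupling magnitude against time, and pick a value that triggers spawning as each peak begins. Take care here, because this can affect the lifetime more than omax does. This parameter does converge as you lower it.
4. Reduce poptospawn to 0.01 or less so that lightly populated functions can still spawn.
5. Retain the standard optimized Gaussian widths. Leave the time step and the regularization and overlap screening thresholds near their defaults.

The omax range is empirical and rests on few systems, so your own check matters. Stable curves do not prove accuracy, so compare with exact quantum dynamics on a reduced model if you can afford it.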